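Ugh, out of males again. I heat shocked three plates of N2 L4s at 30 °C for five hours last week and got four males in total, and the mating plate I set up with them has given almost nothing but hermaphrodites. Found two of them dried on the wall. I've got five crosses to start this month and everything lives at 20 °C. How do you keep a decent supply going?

Keep a male stock going by mating weekly. Four males was just too few once some wandered off.

1. Borrow males, or heat shock six to ten plates of late L4s at 30 °C for six hours, expecting only a few percent male progeny.
2. Put 10 to 12 young males with three L4 hermaphrodites on a 10 µl spot of OP50, which keeps them together and away from the wall.
3. Move the hermaphrodites to fresh plates after a day or two. Up to half their progeny should be male.
4. Reset two plates every four to seven days.

For five crosses, I'd also get him-5(e1490) or him-8(e1489) from the CGC. Both give about a third males unaided. Choose one unlinked to your genes (they're on V and IV, respectively), so it's easy to cross out.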